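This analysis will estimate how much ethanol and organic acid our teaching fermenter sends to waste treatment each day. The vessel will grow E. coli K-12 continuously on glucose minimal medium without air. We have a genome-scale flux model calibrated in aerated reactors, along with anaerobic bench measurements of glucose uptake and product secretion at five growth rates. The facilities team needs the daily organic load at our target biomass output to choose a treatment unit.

Most people would first switch off oxygen and sum the predicted products. At fast growth, that would oversize the unit, because the model ferments extra glucose to pay an inflated ATP maintenance cost. Aerobic fitting leaves a residual of around 70 mmol ATP/gDW/h, while the anaerobic requirement is around 20 and nearly flat with growth rate.

We will therefore recalibrate before calculating loads. With oxygen closed and growth and succinate held at each bench value, we will tune total maintenance until minimum glucose uptake reproduces the data. A straight line through these totals against growth rate, with slope and intercept both free, supplies the replacements. Its intercept sets the maintenance reaction's lower bound. Its slope replaces growth-associated ATP hydrolysis in the biomass reaction, including water, ADP, phosphate and protons, while ATP incorporated into biomass stays.

Because this pattern has not held in every lab, predictions must match acetate, ethanol and formate rates excluded from fitting. Daily loads will then equal each product's flux multiplied by vessel biomass and 24 hours.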